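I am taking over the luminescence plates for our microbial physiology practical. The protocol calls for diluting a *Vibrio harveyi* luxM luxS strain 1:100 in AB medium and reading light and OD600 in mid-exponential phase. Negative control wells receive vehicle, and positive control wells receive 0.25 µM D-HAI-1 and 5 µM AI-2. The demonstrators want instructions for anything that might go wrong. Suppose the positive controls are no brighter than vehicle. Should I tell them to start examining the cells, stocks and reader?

The positive controls contain AI-2 as well as HAI-1, and that decides how I should read a dark well.

I would hesitate if they held only HAI-1. There is a luxM luxS strain in which that signal, at this stage of growth, yields around a thousandth of the light obtained with equal AI-2, even though it about doubles the response to a low AI-2 dose. Labs do not all see the same thing, so before judging an HAI-1-only well I would try our cells with the signals apart and together. But a weak response to one signal cannot account for a dark mixture. With 5 µM AI-2 present, these wells should shine, and darkness means a fault.

I will have the demonstrators work in this order.

1. They should look at OD600 first. If the cells have not grown, they need to check the inoculum, medium and incubator temperature.
2. They should put a glowing wild-type culture in the reader. If it registers nothing, they need to check the luminescence mode, filters, gain and selected wells.
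3. They should shake the plate and read it again, since luciferase needs oxygen.
4. They should go over the dilution arithmetic and plate map, then repeat the controls with fresh signal solutions. AI-2 comes first, because losing it could remove nearly all the light.
5. If fresh signals do not help, they should streak the strain from the freezer, confirm its identity and test three separate colonies in new AB medium.

Changing one thing at a time will let them locate the fault, and vehicle wells on each repeat will show when induction has returned.

My instruction will be to treat dark positive controls as a failed run, troubleshoot as usual and repeat the plate.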